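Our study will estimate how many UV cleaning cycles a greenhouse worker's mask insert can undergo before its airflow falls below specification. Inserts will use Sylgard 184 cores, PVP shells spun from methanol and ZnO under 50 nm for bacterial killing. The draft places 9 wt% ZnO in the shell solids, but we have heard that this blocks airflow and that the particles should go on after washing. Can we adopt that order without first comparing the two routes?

Yes. With these materials, shell loading leaves virtually no airflow after curing, UV and washing, so inserts would fail before the first cleaning cycle. The fibers look normal while coated, and much of the ZnO is lost on rinsing. Later attachment retains more and has little effect on airflow in most mats.

We will spin particle-free fibers onto a collector at 100 °C, continue heating at that temperature for 24 hours, and wash with three 5 mL portions of ethanol. Each 6 cm mat will then spend two hours in 9.1 mL of 0.108 mg/mL ZnO in isopropanol under 365 nm light at 5 mW/cm².

Baseline airflow will be measured on fully washed inserts at 100 Pa, against the mask benchmark of 80–180 L/(m²·s). Because mats vary widely, we will follow each individually and cycle several plain controls alongside them. The endpoint will be the first cycle below specification, with filtration and bacterial killing assessed separately.

The study will proceed with attachment after washing and no shell-loaded arm.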